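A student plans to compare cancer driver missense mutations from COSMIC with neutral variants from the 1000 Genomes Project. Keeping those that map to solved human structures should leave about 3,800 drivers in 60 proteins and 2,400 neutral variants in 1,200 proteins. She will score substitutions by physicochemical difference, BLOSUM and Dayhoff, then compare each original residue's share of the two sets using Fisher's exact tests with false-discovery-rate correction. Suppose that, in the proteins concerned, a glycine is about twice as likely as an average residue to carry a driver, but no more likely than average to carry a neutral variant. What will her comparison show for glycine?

A residue's share of either set depends on how common it is in the proteins and how often each copy carries a variant. Glycine makes up roughly 7% of a typical protein, so twice the average driver rate would give it about 14% of the drivers, against about 7% of the neutral variants.

The two sets come from different proteins, though, and Fisher's test cannot distinguish a difference in composition from a difference in rate. To erase this effect, the 60 driver proteins would need about half the glycine content of the other 1,200, around 3.5%. Individual proteins can be that unusual, but a pool of kinase domains, GTPases, DNA-binding domains and other folded structures is very unlikely to be. A difference of a percentage point or so is more plausible. Even 6% glycine in the driver proteins against 7.5% in the others would leave shares of 12% and 7.5%, which are easily distinguished at these sample sizes.

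The drivers will also cluster in a few heavily studied proteins, so they are not fully independent and the P value will overstate the certainty. That matters for borderline residues and for generalising to other cancer genes. It is unlikely to hide a twofold effect that, on your assumption, holds across the proteins being analysed.

Glycine should therefore come out clearly overrepresented among the drivers. As a rough estimate, expect 530 of 3,800 drivers against 170 of 2,400 neutral variants, an odds ratio a little above 2 that comfortably survives correction across 20 residues. This would fit glycine's roles in tight turns, close packing and nucleotide-binding loops, where adding any side chain can alter function. Reporting the glycine content of each set of structures alongside the result will show how much of the enrichment reflects the rate per residue.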